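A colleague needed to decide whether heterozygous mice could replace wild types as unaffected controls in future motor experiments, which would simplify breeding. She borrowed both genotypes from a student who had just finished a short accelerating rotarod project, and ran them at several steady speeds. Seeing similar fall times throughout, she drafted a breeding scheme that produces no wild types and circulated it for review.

The scheme should wait, because the borrowed mice had already practised. Although the student ran both genotypes equally and used another protocol, impaired heterozygotes could have improved enough to keep up at every speed. Future untrained controls might then be impaired themselves, shrinking the apparent deficit in homozygotes.

She should record "no difference detected in previously trained mice" and compare rod-naive heterozygotes with wild-type littermates. Alternatively, she could pair a repeat test with an unfamiliar reversing rod. Such masking has only limited support, but she should check before giving up wild types.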